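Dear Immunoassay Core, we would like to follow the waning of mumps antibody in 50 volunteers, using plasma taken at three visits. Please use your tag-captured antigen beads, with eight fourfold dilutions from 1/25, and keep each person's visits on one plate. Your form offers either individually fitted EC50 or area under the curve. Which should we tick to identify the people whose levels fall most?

Thank you for the details. You are looking for change in a curve, and a curve can change by moving sideways or by sinking. A statistic tied to half of the curve's current maximum registers the first movement and is blind to the second.

If a volunteer's whole curve sank tenfold between visits, the EC50 would stay the same, and you would record durable antibody. We do not know that waning takes this form, but EC50 would understate any that did.

We suggest ticking area under the curve. Plasma samples on such beads can plateau at heights orders of magnitude apart, and area, which retains height, can agree far better with independent measurements. The effect is unexplained and documented in just one format, so we will first overlay your unscaled curves.

We will include antigen-free beads in each well, subtract their signal, and integrate over the same log-dilution range at every visit. A positive pool titrated on each plate will track drift. Please arrange an independent quantitative test on a subset to check the ranking, and treat the declines as semiquantitative, since half the area need not mean half the antibody.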